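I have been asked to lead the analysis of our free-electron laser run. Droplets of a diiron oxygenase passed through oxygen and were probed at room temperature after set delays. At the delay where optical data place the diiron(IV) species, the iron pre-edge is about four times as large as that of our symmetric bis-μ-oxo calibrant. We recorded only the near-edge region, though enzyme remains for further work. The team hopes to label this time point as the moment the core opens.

The customary move is to divide by the symmetric calibrant's area and credit the excess to a terminal Fe=O. Its flaw is that the calibrant does not show how intense a closed core can be. Short, covalent, uneven bridges promote 3d–4p mixing too, and can lift the calculated area roughly fourfold. Fast pulses do nothing to remove that ambiguity. For now, I can say only that at least one iron is strongly distorted from centrosymmetry.

First, I will construct symmetric closed, distorted closed, and open candidates inside the protein with QM/MM. Each needs variants in terminal protonation and hydrogen bonding, since both alter intensity. The evidence for intense closed cores is a narrow computational result that says nothing about their frequency, so I will derive ranges for our own ligands and spin state.

Second, I need EXAFS of the same intermediate. Irons about 2.8–3.0 Å apart would suggest a closed core, while 3.2 Å or beyond would suggest an open one.

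Third, I need a freeze-quenched ⁵⁷Fe sample, checked optically to confirm that it holds the same species. I will simulate its Mössbauer spectrum using each candidate's two isomer shifts, trusted to about 0.1 mm/s, and the observed quadrupole splitting, because computed splittings are less dependable. The distortion that brightens a closed core can push its shifts apart by many tenths of a mm/s, so one narrow doublet would weigh against it. Two doublets would not settle things, as open cores can have unlike irons. These two measurements get the remaining enzyme, because no area calculation can replace them.

Fourth, I will compare TD-DFT pre-edge shapes, weighted energies, Σ(fE)/Σf, and areas, kΣf, where f is oscillator strength and E is transition energy. I will fit k and the energy shift to identically treated known complexes and allow at least 10% on areas.

The time point gets a structural label only when one candidate satisfies everything together.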